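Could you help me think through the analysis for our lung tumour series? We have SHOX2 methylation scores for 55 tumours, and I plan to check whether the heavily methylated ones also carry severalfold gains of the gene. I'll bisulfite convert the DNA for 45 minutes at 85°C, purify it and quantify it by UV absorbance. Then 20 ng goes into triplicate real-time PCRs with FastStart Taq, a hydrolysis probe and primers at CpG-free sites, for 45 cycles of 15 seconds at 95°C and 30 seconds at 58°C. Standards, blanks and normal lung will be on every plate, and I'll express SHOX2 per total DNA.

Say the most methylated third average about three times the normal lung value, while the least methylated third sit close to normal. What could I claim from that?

I first want to know whether methylation itself could make equal numbers of copies look unequal. After conversion, methylated templates retain cytosines that unmethylated ones lose, so they might amplify differently. But with primers and probe at CpG-free sites, binding is the same for both, and only the intervening sequence differs. A threefold error would need roughly a 4% advantage in amplification per cycle, sustained over about 30 cycles to threshold. That seems unlikely for a short amplicon denatured at 95°C, and such bias more often favours the unmethylated, less GC-rich template, which would hide a gain.

Next I consider the denominator. UV absorbance counts fragments too damaged to amplify, along with any residual RNA, so 20 ng need not supply equal usable template, and plate standards won't correct that. However, the highly methylated tumours would need three times the amplifiable fraction of both normal lung and the other tumours. With the same processing throughout, I would expect scatter rather than that pattern.

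I also wonder about tumour content, since admixed normal cells dilute both methylation and copy gain. That could strengthen the correlation, but it cannot create a threefold excess where no gain exists.

I would therefore claim that heavy SHOX2 methylation is associated with increased SHOX2 copy number in this series, averaging about threefold per unit of DNA relative to normal lung. Individual values will show how many tumours carry that gain. The result doesn't establish copies per cell, distinguish focal amplification from broader 3q gain, or show that either change causes the other.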